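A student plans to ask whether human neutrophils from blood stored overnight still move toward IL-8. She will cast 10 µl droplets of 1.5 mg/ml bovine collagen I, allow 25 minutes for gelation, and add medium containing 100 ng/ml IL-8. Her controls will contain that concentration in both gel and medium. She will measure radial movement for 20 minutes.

**Why might subtracting her controls mislead her?**
Neutrophils drift slightly outward even under equal attractant, so subtraction could mask weak chemotaxis.

**Is that drift itself chemotaxis?**
This is unsettled. Adsorption to collagen might create a gradient, or moving cells might have a gradient-free bias that should be subtracted.

**What should she do?**
A workable approach, not proven more accurate, is to add attractant-free droplets and reversed ones with IL-8 only in the gel. She should use her uniform controls for speed, report their drift separately, and judge direction against the two additions, looking for consistent inward movement upon reversal.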